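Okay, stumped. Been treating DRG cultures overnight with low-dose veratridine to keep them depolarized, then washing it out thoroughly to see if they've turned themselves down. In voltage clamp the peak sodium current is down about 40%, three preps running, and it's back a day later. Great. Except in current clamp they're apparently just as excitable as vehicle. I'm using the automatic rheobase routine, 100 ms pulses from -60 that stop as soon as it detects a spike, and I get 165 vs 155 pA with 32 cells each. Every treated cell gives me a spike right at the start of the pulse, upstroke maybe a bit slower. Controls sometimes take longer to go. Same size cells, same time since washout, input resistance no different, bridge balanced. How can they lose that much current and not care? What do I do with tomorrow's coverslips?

They may well have turned themselves down, but your routine stops before you'd see it. An abrupt step can outrun sodium channel inactivation, so DRG neurons can still fire once after a 40% loss, while ramp responses and repetitive firing suffer much sooner. Spikes only at pulse onset, with slower upstrokes, suggest that's happening here.

For tomorrow, I'd interleave treated and vehicle coverslips, within an hour of washout, and do this on every cell:

1. Give 1 s ramps from -60 mV, raising the peak by 10 pA per sweep until it fires reliably or you reach 1 nA. Slow depolarization inactivates sodium channels and should expose a small reserve. Make ramp rheobase and the fraction firing your main outcomes. Keep failures as censored at 1 nA, since dropping them understates the effect.
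2. Turn off the automatic stop. Give 1 s steps at one, two, three and four times step rheobase, about 10 s apart. Compare spike counts and the fraction firing more than once. I expect treated cells to quit early while some controls keep going. Check that ramp failures still spike here, to rule out a failed recording.
3. Repeat from -80 mV. If your voltage clamp used a negative prepulse, the lost current may be largely inactivated at -60 anyway. A difference only from -80 would point there.

Tonight, extract maximum dV/dt, overshoot, half-width and latency from your existing traces, and check that the detected events are all-or-none spikes, since an onset transient can fool the routine.

If trains and ramps also match, repeat the voltage clamp with 300 nM TTX to see which component fell, and check whether potassium current dropped too.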